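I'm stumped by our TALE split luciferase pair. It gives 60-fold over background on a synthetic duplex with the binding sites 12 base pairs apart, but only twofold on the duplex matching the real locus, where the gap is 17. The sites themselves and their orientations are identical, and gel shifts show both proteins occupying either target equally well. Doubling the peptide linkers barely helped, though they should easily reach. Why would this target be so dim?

The likeliest cause is helical phasing. Five extra base pairs add only 1.7 nm, but rotate one TALE about 170 degrees around the DNA, putting the luciferase halves on opposite faces. Binding would be unaffected, as you see. Longer linkers may reach on paper, but they must wrap around the duplex, and extra length also lowers the halves' effective concentration.

To check, test duplexes with gaps of 7, 10, 12, 14, 17, 20, 22 and 24 base pairs, keeping the flanks and concentrations constant. A trough near 17 with partial recovery around 22 supports phasing, whereas a steady decline points to distance. Run both linker versions, since the longer one may help at 22.

I'd try the fixes in this order.

1. Retarget one TALE five bases inward to restore the 12 base pair gap, which solves either problem. A gap of 11 or 13 may also work if that preserves the preferred 5′ T.
2. If neither TALE has a suitable inward site, use an N-terminal domain engineered to accept other bases, or move outward to a gap of 22 or 23 if the scan supports it.
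3. If the sites must stay, change the truncation or fusion end of one TALE to move its attachment point. This is less predictable, so screen several versions.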